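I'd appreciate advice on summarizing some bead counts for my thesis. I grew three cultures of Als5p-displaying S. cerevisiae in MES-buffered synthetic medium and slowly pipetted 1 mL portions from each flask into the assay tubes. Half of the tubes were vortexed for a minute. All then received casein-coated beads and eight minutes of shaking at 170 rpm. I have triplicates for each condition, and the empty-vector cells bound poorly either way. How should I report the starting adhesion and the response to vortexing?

Most people would take the unvortexed count as the starting adhesion and divide the vortexed count by it, and for your experiment that is correct.

That reading goes wrong when cells are pelleted and resuspended before the assay. Als5p is activated by force, so even one gentle wash can leave the supposed control binding at nearly twice its original level. Your cells went straight from buffered growth medium into the tubes, so they had no such exposure. Eight minutes of shaking is also within the usual ten-minute limit for measuring initial binding.

Go ahead with the ordinary analysis. Average the triplicates for each condition within each culture, and report the unvortexed means as baseline adhesion. Divide each culture's vortexed mean by its unvortexed mean, then show all three ratios with their geometric mean. Your sample size is three, because the cultures are the independent units. Plot the empty-vector counts alongside, and note that bound-cell counts include cell-to-cell aggregation. State the medium, transfer and mixing conditions in your methods. You do not need to repeat the experiment.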